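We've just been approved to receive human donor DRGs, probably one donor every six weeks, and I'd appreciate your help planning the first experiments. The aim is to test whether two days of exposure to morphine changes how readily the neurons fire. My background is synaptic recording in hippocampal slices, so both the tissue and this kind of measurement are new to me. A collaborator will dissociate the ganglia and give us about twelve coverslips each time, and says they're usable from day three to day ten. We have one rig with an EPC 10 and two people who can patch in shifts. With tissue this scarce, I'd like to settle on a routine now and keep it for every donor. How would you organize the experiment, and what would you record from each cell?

I'd compare morphine with vehicle within every donor, using whole-cell current clamp with ramp and step rheobase as the primary outcomes.

Split the coverslips into three sets of four, each with two morphine and two vehicle. Start treatment on days three, four and five, and record 48 hours later, so culture age stays matched. A reasonable concentration is 1 µM, renewed daily. Code the coverslips and have both people patch both groups.

Washing morphine out can cause withdrawal, so I'd record both groups in 1 µM morphine, which also matches acute exposure. If withdrawal is your interest, use a fixed washout instead.

Use a potassium gluconate internal, 2 to 3 MΩ pipettes and a fixed temperature, and save this sequence in Patchmaster:

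- Note diameter, capacitance and series resistance, then balance the bridge and allow three minutes to settle.
- Record two minutes without injected current for resting potential and spontaneous firing.
- Hold at -60 mV and give small negative steps for input resistance.
- Give one-second ramps, raising the peak by 100 pA until the cell fires reliably or you reach 10 nA. Ramps let sodium channels inactivate, so they can reveal reduced excitability that abrupt steps miss. Morphine may not act this way, so run both.
- Find step rheobase with 500 ms steps in 50 to 100 pA increments, then refine it. Take spike shape from the first spike.
- Count spikes during one-second steps at one, two, three and four times step rheobase, since differences may appear only at the top.

Human neurons can need several nanoamps, so check the amplifier's current-clamp range beforehand. Satellite glia often cover them early on, so ask your collaborator when they become patchable and shift the schedule accordingly.

Aim for eight to ten similarly sized cells per group per donor, and initially six to eight donors, analyzing with donor as the replicate. Set exclusions in advance, based on access and stability, since a strict resting potential cutoff could discard a morphine effect. Likewise, keep cells that fire only to steps, ranking their ramp rheobase as above 10 nA, and report their fraction. Rehearse on rodent DRG, and treat the first donor as a pilot, checking that most controls fire to ramps, before fixing the routine.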